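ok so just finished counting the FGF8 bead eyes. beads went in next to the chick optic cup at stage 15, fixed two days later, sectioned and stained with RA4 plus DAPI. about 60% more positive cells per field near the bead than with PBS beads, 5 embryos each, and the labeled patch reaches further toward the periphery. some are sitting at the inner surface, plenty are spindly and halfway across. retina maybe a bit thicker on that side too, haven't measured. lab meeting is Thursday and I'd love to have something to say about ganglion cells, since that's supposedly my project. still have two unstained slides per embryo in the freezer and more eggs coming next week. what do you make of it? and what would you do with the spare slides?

It looks encouraging. My best bet is that FGF8 has brought neuronal differentiation forward and pushed its front outward. Many of your cells probably are ganglion cells at this age, but RA4 transiently labels precursors of every retinal neuron class, as does neurofilament-M. Shape and position won't settle it, because amacrine and horizontal precursors also migrate inward. A thicker retina could also give you more cells per field without a larger share differentiating.

Before Thursday, I'd do the following.

- Use your existing images to measure thickness and count RA4 cells as a fraction of DAPI nuclei, blind and at matched positions. Measure the patch's reach as a fraction of retinal length, and plot one point per embryo. Skip oblique sections, which inflate thickness.
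- Stain one spare slide per embryo with mouse anti-Islet1 and rabbit anti-Prox1, and count Islet1-positive, Prox1-negative nuclei at all depths. Islet1 comes on early and mostly marks ganglion cells at this age, while Prox1 excludes horizontal cells.
- Once that works, cross-check with Brn3a on the second slide. Cholinergic amacrines are also Islet1-positive and Prox1-negative, and although they normally appear around E6, FGF8 might bring them forward. Brn3a excludes them but can miss the youngest ganglion cells. Add rabbit anti-phospho-histone H3 if the thickening is real.

A higher Islet1-positive, Prox1-negative fraction, backed by Brn3a, would support increased ganglion cell differentiation, while an unchanged fraction in thicker retina suggests more tissue overall. If only RA4 rises, the cells may be other neuronal precursors or too young, or FGF8 may be inducing that antigen without the full program. Also look at the pigment epithelium near the bead, because FGF8 can convert it into a second neural retina, which you should count separately.

For lab meeting, you can already say, "FGF8 beads gave about 60% more RA4-positive cells per field and a wider labeled patch, consistent with earlier or increased neurogenesis. I'm now testing whether that includes more ganglion cells."

With next week's eggs, repeat the experiment and take half to E6 for Brn3a. If controls catch up, FGF8 mainly changed the timing.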